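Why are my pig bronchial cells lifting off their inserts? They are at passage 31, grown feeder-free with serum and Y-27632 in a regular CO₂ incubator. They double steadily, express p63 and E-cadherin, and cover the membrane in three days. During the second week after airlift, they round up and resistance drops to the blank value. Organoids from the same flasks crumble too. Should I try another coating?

This pattern typically arises when pig airway cells spend many passages at ambient oxygen, which is what a regular incubator supplies. They retain their growth rate and markers while losing the ability to hold together during differentiation. Nobody knows the mechanism, but your crumbling organoids point away from the insert coating.

Start a new isolate and keep it at 2% O₂ and 5% CO₂, with nitrogen making up the rest, throughout expansion. Your growth medium can stay the same. Seed 200,000 cells/cm², wait two to four days for confluence, and then give differentiation medium from underneath only. Use ambient oxygen for that stage and continue Y-27632, because late-passage sheets tend to develop gaps without it.

Don't expect low oxygen or inhibitor at airlift to rescue your current batch. A passage 2 vial should serve for immediate work, although the passage at which trouble starts is unknown.

This advice rests on a single laboratory's work, so verify it by tracking late-passage resistance for at least three weeks and staining for both cilia and mucins.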